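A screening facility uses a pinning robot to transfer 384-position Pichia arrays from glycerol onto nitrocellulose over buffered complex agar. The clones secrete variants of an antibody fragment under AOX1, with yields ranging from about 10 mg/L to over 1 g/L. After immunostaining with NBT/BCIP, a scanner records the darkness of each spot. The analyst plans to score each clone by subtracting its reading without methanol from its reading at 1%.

An enzyme-amplified stain has a ceiling, beyond which more protein adds no measurable darkness. A scanner cannot recover differences that the stain has lost.

As a simple model, let a patch secrete at rate q when fully induced, and let f(m) be the fraction of that rate reached at methanol concentration m. After time t, darkness above background is D(m) = min(k × q × f(m) × t, C), where k is detection sensitivity and C is the ceiling.

The proposed score, D(1%) − D(0), treats D(0) as a blank. However, leaving glycerol probably lifts f(0) above zero. When q is small, D(0) remains invisible and darkness rises with dose. When q is large enough that k × q × f(0) × t reaches C, both readings equal C. An excellent clone then scores zero, and no intermediate dose can help. This mechanism is untested and the supporting observations are few, so the procedure needs its own checks.

1. Take background from an empty-vector strain, for which q really is zero. Pin it and a known strong secretor on every array. If both stain, suspect host phosphatase or nonspecific antibody binding.
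2. Sample f(m) at 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1%, incubating the zero plates away from methanol vapor.
3. Wash off the cells, whose phosphatases add color unrelated to q. Hold k constant by developing equally for each antigen, timing different antigens separately. Color may appear within half a minute.
4. Select the dose from the clones of interest. Expect weak ones to emerge around 0.05–0.2% and strong ones to stay dark throughout.
5. Resolve clones at the ceiling by Western blotting serial supernatant dilutions from density-matched cultures.
6. Pilot any attempt to regain contrast by shortening t or repressing with glucose.

These expectations do not extend to liquid yields, minimal media or repressing plates.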